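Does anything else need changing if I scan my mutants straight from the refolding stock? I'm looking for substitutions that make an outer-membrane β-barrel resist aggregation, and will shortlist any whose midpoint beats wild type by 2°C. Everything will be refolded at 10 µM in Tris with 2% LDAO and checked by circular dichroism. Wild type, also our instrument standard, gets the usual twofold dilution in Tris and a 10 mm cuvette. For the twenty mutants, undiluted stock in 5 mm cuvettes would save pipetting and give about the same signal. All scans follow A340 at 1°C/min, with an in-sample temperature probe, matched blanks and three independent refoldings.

Twice the protein in half the path length gives the same absorbance for a simple dissolved chromophore, so I see the appeal. At 340 nm, though, you are following scattering from aggregates as they form, and the temperature at which they appear depends on what is in the solution.

The thinner cuvette may warm differently, but your in-sample probe accounts for that. Tris becomes more acidic on heating, but it will do so similarly in all samples at the same starting pH. Matched blanks handle the detergent's background signal, and circular dichroism guards against grossly misfolded starting material.

The dilution step does more than set the signal, however. Adding plain Tris takes wild type to 5 µM protein in 1% LDAO, while the mutants would remain at 10 µM in 2%. More protein generally speeds aggregation, which lowers the apparent midpoint during a steady ramp. LDAO, besides supporting refolding, keeps hydrophobic surfaces covered as the barrel heats, so more of it can delay aggregation or keep unfolded protein soluble. The detergent-to-protein ratio is unchanged and both solutions are well above the critical micelle concentration, which may soften the difference. It does not guarantee cancellation, because collision rates and micelle behaviour also depend on absolute concentrations.

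I can't predict the direction of the net shift, but it could plausibly reach your 2°C cutoff. An upward shift would put neutral substitutions on the shortlist, and a downward one would hide useful ones. Three independent refoldings would simply reproduce the offset, and a blank cannot correct it because it contains no protein to aggregate. With every mutant in one condition and wild type in another, you couldn't separate the substitution's effect from the solution's.

You can still save nearly all the pipetting. Scan the mutants undiluted, and also scan each of your three wild-type refoldings undiluted in the same 5 mm cuvettes, using that midpoint as the baseline for the shortlist. The diluted wild type can continue to serve as the instrument standard.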